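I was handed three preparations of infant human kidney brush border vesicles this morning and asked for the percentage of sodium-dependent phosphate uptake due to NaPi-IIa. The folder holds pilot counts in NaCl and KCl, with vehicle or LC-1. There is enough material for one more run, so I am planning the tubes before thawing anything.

I can't get that percentage from the pilot. LC-1 hits all three SLC34 transporters, so in human tissue I could land roughly 20–40 points too high. I need BAY-767, which singles out NaPi-IIa.

I'll give each preparation vehicle (V), BAY-767 (S) and LC-1 (P) arms, each expressed as NaCl minus KCl uptake. My answer will be 100 × (V − S)/V. LC-1 still earns its tubes, because S − P gives me NaPi-IIb/c uptake and P gives me whatever lies outside the family. I'll relabel the pilot as total SLC34.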